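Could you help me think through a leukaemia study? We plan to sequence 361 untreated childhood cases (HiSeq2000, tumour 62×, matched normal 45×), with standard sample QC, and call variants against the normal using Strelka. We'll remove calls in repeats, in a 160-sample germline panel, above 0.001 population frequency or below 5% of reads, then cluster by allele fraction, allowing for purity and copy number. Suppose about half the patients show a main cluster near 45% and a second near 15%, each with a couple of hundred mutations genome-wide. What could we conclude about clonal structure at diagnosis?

With little normal-cell admixture, a heterozygous mutation present in every leukaemic cell sits just below 50% in diploid regions. A cluster at 45% therefore fits clonal mutations at about 90% purity, and one at 15% corresponds to roughly a third of the leukaemic cells. At 62×, these give about 28 and 9 variant reads, with sampling standard deviations of roughly 6 and 5 percentage points, so they should separate well.

DNA from another person could mimic the lower cluster, since that person's inherited variants would be absent from the matched normal. However, heterozygous variants at 15% would require about 30% foreign DNA in half the tumours, which standard QC would readily detect. The panel and frequency filters would remove the common variants, and such heavy contamination would still leave thousands of rare ones, far more than a couple of hundred. Contamination of a few percent would fall mostly below the 5% cutoff. This explanation does not fit.

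Another possibility is that neutral mutations acquired during growth form a low-frequency tail, which looks like a peak once the detection limit cuts it off. Such a tail should crowd against that limit, at roughly 5–10% here. It may contribute some calls, but is a less likely source of a distinct peak centred on 15%.

The supported conclusion is that about half the patients have a founding clone and at least one substantial descendant subclone, comprising roughly a third of the leukaemic cells, before any treatment. This is a minimum estimate of diversity, because subclones of similar size can merge into one cluster and those below roughly 10–20% of cells will often be missed. The remaining patients are therefore not necessarily monoclonal, and the clusters alone do not establish a selective advantage or predict which population would cause relapse.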